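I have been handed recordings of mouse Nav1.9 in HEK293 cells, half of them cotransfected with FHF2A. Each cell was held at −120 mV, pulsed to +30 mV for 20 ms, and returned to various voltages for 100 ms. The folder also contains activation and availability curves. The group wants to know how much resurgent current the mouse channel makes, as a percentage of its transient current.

Timing matters most here. In human Nav1.9, FHF-mediated resurgence peaks about 2 ms after repolarization. Current that builds over tens of milliseconds and persists needs no FHF and is probably window current, so a whole-sweep maximum could mislead me. I cannot assume mouse kinetics match, so I will overlay normalized traces and find the early hump that controls lack. I will take its leak-subtracted peak after control tails fade and before the slow rise, then express it relative to peak transient current. I will report late current separately, since subtracting it would underestimate resurgence.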